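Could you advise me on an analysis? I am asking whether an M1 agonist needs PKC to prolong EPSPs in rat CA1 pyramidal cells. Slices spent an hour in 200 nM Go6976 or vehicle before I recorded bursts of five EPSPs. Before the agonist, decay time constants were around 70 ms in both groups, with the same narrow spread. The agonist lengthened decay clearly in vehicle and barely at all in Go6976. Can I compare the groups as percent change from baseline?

Yes, compare the percent changes as you planned. For each cell, calculate 100 × (τ_agonist − τ_baseline)/τ_baseline, where τ is the decay time constant. Report the difference between Go6976 and vehicle with a confidence interval, and plot the raw time constants alongside it.

This analysis misleads when the inhibitor has already prolonged the EPSP. CK2 inhibitors such as TBB can do that, even with SK channels blocked. The agonist then has little room to slow decay, although it still inhibits SK current, and normalizing conceals the shifted starting point. In that case, you would need to measure apamin-sensitive current directly.

Your groups both started near 70 ms, so the treated cells had as much room to respond as the controls. A reliably smaller response in Go6976 therefore supports a role for PKC in prolonging the EPSP, and you do not need a different assay. Reports of inhibitor effects on baseline decay vary between labs, so check the raw values again whenever you change the drug or preparation.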